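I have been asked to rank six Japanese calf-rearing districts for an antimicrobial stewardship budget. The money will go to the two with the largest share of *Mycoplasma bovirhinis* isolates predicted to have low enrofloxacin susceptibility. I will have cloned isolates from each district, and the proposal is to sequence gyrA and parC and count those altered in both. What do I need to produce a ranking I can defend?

My ranking depends on the double-mutant count, and those two genes will give me only about half of it. Most Japanese field isolates also carry parC′, a divergent homolog of parC, and the Ser80 change often sits there alone. Together with a GyrA Ser83 change, it goes with enrofloxacin MICs of about 8 µg/mL or more, even though ordinary parC reads as wild type.

Could I just double the counts? That would leave the order untouched, and I have no reason to assume that the missed isolates are evenly spread across districts. Counting every GyrA mutant will not do either, because that change alone is common and goes with lower MICs.

So I need three separate PCRs per isolate, with specific primers for gyrA, parC and parC′, and a sequence from each product. Using *E. coli* numbering, I will count an isolate when it has a GyrA Ser83 change plus a Ser80 change in either homolog. I will order all three primer pairs today and rank the districts by that count divided by the number of isolates typed.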